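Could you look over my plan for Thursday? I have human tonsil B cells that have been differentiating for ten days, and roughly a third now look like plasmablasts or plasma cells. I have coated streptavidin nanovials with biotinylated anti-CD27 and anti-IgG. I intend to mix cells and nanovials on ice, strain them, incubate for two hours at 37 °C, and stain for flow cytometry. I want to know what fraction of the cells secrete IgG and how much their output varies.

Make two changes: put soluble anti-IgG on the cells before loading, and collect for only 30 minutes.

A warm plasma cell releases around 10,000 antibodies per second, and ice does not stop this completely. While everything shares one small volume, that IgG reaches other cells' nanovials and stays through every wash, inflating your secreting fraction. Soluble antibody binds it first. Two hours of collection can also fill the capture sites and hide the variation you want.

1. Clear dead cells and debris with a density gradient, then wash and chill the cells.
2. To 250,000 cells in 50 µL, add 1.4 µg of anti-IgG in 5 µL, giving about 25 µg/mL. Use unconjugated antibody, because a biotinylated one could attach to the streptavidin.
3. Transfer this mixture, unwashed, to about 350,000 concentrated nanovials. Pipette through the whole pellet for 30 seconds on ice.
4. Add 1 mL of cold, biotin-free medium and let the tube stand on ice for an hour.
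5. Catch the nanovials on a 20 µm strainer and rinse twice with 1 mL of cold buffer. Any blocker left behind would steal real signal after warming.
6. Turn the strainer over, flush with 2 mL into a tube precoated with buffer, and spin for five minutes at 300 × g and 4 °C.
7. Resuspend in warm medium without blocker and rotate at 10 rpm for 30 minutes at 37 °C.
8. Stain on ice for captured IgG and surface IgM and IgA.

Nanovials carrying IgM or IgA cells should be dim for IgG. Compare them and the empty ones with nanovials that never met cells. Their 90th percentile makes a usable cutoff, though it passes a tenth of them by definition.

The dose has little testing behind it, so load one aliquot without blocker. Blocking should dim the negatives and leave the bright cells bright.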